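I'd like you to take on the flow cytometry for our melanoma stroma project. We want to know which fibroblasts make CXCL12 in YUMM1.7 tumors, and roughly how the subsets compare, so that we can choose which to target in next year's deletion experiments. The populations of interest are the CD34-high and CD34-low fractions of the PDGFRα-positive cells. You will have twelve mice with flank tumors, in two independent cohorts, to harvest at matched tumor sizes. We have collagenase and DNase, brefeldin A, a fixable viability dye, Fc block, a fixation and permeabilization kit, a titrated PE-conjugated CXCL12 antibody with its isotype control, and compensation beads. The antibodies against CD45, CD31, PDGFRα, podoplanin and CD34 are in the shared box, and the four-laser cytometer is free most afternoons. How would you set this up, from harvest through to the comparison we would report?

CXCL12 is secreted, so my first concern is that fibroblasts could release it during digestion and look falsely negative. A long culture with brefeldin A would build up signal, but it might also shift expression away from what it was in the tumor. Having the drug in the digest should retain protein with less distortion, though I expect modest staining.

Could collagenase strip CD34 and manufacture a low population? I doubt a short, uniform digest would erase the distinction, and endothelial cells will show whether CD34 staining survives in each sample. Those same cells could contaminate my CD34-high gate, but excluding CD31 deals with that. A secreted protein can also settle on cells that never made it, so I need to ask where the stained molecules sit. CXCL12 sticks to heparan sulfate, and a permeabilized cell displays bound and internal protein together. Nothing guarantees that both subsets capture equally, so we could delete the gene in the wrong one. Brefeldin A won't remove bound ligand, and an isotype won't flag it.

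I'll digest size-matched tumors in collagenase and DNase with brefeldin A present, then apply viability dye, Fc block and the marker panel. Half of each sample gets CXCL12 antibody while cold and unpermeabilized, and half after fixation and permeabilization, at matched concentrations and settings. Among live, single, CD45-negative, CD31-negative, PDGFRα-positive cells, each CD34 fraction gets its own isotype baseline for both stains.

Our comparison will be approximate internal signal, total minus surface, paired by mouse and shown by cohort alongside the surface fraction. Since cells can also internalize captured chemokine, I'll require matching transcript evidence from sorted cells before calling either subset a producer.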